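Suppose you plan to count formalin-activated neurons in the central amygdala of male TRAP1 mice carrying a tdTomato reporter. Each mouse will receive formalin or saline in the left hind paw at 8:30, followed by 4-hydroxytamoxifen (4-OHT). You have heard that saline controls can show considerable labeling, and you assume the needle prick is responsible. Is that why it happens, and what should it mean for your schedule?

**1. When does saline add labeling?**

Saline raises labeling when 4-OHT follows at two hours. At five hours, saline labeling is near the unstimulated baseline, while formalin labeling stays well above it.

**2. Is the needle responsible?**

It may be, but the cause is unsettled. Handling and puncture could explain it, as could mild pain from fluid in the paw.

**3. When should these mice receive 4-OHT?**

Choose the delay for contrast over saline, since matching peak Fos risks permanently tagging cells that respond to any injection. Dose both groups five hours after the paw injection, at 13:30.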